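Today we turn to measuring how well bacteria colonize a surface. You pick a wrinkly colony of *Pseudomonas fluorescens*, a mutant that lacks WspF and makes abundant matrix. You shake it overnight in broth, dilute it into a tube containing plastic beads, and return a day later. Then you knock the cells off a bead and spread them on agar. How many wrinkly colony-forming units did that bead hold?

You probably want to count everything, since you started with one colony and collected only what stuck. But be prepared for something like one colony in three to be smooth. Matrix is expensive, and a second mutation that shuts it down can spread in shaken broth. That is the likely explanation, anyway. Nor does the bead purify your culture, since the two types may attach together.

So plate twice, once from the inoculum and once from the bead. Do this for at least three cultures from separate colonies, and break up aggregates first, or you will undercount the sticky type. Keep two tallies for each plate. Smooth divided by the sum gives your smooth fraction, and comparing the two samples tells you when those cells built up.

Now multiply the wrinkly tally by the dilution factor and by recovery volume over plated volume. That answers our question, whereas counting everything could put you about fifty percent too high. My rough figures rest on little evidence, so trust your own plates, especially with other mutants or static cultures.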